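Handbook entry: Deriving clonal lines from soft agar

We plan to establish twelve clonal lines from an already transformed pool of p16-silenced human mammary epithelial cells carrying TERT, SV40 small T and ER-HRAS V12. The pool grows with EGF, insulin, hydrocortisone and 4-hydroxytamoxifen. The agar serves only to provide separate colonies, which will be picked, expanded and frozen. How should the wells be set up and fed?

Feeding needs special thought when these cells are used to measure the effect of p53 loss. With constant EGF, insulin and hydrocortisone, they form many colonies despite intact p53, so such comparisons start with three days without those supplements. Picking clones involves no p53 comparison to obscure, and plentiful colonies are welcome.

1. Set a 2 ml base of 1% agar in each well to stop cells from attaching to the plastic.
2. Add a single-cell suspension in 2 ml of 0.4% low-gelling agarose in DMEM with 10% fetal calf serum. Seed several dilutions so that some wells give widely spaced colonies.
3. Supply 5 ng/ml EGF, 5 µg/ml insulin and 500 ng/ml hydrocortisone from plating to support growth, with 500 nM 4-hydroxytamoxifen to keep RAS active.
4. Refresh the overlay regularly for about two weeks so that the gel stays moist and fed.
5. Transfer each isolated colony to its own well to avoid mixing clones.

Use fully supplemented medium from plating through expansion.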